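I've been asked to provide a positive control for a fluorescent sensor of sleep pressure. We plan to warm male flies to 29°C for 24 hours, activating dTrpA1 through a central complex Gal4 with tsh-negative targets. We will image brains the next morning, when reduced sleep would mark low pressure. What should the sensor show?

This standard rests on one label meaning one cell type. When other cells share a label, their behaviour is booked to the wrong account. In reprogrammed rat fat cells, the myelin-lineage marker O4 likewise includes cells that haven't fully converted.

Our extras could be ventral nerve cord neurons. With one driver, they probably cause the sleep loss that follows brain-induced sleep. So I can't promise a lower signal, and we might reject a good sensor.

First I'll repeat the behaviour with and without tsh-Gal80, including parental controls and GFP confirmation that only the cord, and not the target, loses expression. I'll test Gal80's effect on activation and recovery separately. If similar induction no longer brings a decrease, that decrease cannot serve as our homeostatic standard.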